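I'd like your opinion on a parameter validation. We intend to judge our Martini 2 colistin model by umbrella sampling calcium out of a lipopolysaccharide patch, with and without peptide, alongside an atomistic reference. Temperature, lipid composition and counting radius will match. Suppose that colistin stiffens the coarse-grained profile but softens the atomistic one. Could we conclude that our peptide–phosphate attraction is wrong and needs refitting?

You would be assigning a difference in a collective quantity to a single pair interaction. A free-energy profile includes everything that responds to the bias, and if the surroundings solidify in only one model, the models can disagree even when that pair is described reasonably well.

Martini 2 has just such a response. As calcium leaves, the sugars, remaining ions and water can freeze, even without peptide, and colistin makes them do so at milder depletion. The limited atomistic evidence shows no equivalent. That could explain your opposite signs, and refitting might then spoil a sound parameter to compensate for a change of state.

So look for freezing in every window of both models before comparing their profiles. Using equal durations within each model, make separate time-averaged lateral maps for calcium, core sugars and headgroup water. Give most weight to sharp spots in the water, because lipopolysaccharide is slow anyway. Over the same intervals, plot lipid A phosphate root mean square fluctuation against calcium density, relative to each model's unbiased, peptide-free membrane. A disagreement that persists where everything is mobile would justify examining the parameters. If the stiffening appears where maps sharpen and fluctuations fall, report that it cannot be separated from freezing, and do not refit to those windows.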